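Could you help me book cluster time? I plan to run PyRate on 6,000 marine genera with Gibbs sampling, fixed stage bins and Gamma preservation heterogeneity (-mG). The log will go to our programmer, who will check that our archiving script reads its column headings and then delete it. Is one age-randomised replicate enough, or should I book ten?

Relying on one run is often risky, because its internal consistency says nothing about where a fresh start would end up. With your settings that is a real possibility. On large datasets, Gibbs sampling plus -mG can leave each replicate looking settled at very different preservation rates, probably through poor mixing. Someone estimating those rates should normally drop -mG and compare replicates.

For that to mislead anyone, however, the sampled values have to be used, and your programmer needs only the headings. Those follow from the taxa, bins and model options. A chain stuck in the wrong region writes the same headings as one that has converged.

Book one replicate, then. Keep the settings as planned, including -mG, so that the script meets the columns it is meant to read, and send the log along.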